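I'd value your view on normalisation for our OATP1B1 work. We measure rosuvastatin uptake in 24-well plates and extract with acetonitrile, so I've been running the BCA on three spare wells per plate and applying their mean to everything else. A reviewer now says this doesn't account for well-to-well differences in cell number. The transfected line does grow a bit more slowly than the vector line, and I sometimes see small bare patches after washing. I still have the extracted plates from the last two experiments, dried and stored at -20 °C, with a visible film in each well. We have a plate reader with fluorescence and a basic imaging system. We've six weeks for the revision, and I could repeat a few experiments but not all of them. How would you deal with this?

I'd measure protein in the stored plates. Acetonitrile precipitates protein, so that film should be most of each well's cell layer. The reviewer has a point, because slower growth and patchy loss could both bias your comparison.

Photograph the wells first to record bare patches. Add 200 µL of 0.1 M NaOH with 1% SDS, seal, and shake at 37 °C for an hour or until the film dissolves. Run 25 µL in duplicate in the BCA, with BSA standards in the same solution.

Before touching those plates, practise on a fresh one seeded with both lines at several densities, comparing directly lysed wells with extracted, dried ones. Recovery should be proportional and similar between lines. If it's poor, stain the stored plates with Hoechst and count nuclei instead, provided the layers are intact. Scraping during extraction would undermine both approaches.

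Then recalculate both experiments per well and show the reviewer the two normalisations side by side. If they agree, that supports your earlier data, provided the spare wells were washed identically and matched to each line. If they differ, or you pooled the lines, spend your repeats on the experiments carrying the main conclusions.

For those repeats, use poly-D-lysine plates, pipette washes down the wall, and seed the transfected line slightly more densely so both reach confluence together.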